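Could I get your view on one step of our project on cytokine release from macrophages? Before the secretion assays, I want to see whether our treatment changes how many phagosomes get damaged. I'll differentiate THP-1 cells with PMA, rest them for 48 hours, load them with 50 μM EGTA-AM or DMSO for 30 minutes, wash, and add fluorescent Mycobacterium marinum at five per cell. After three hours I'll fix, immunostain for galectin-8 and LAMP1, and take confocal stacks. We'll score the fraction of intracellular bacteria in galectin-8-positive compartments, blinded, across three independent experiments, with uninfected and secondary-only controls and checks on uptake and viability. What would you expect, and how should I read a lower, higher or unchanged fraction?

I would expect a minority of bacteria to be galectin-8-positive at three hours and, with moderate confidence, a higher fraction after EGTA-AM. The reason complicates the reading, though. Calcium leaking from a small wound helps recruit repair machinery, including ESCRT, whereas galectin-8 binds once a breach is large enough to expose luminal glycans. Buffering calcium could let small wounds grow or persist, giving more positive compartments even if the bacteria injure exactly as many phagosomes.

Several other explanations are already covered. Your uptake and viability checks address altered bacterial load and selective cell loss, uninfected cells should reveal injury from the loading itself, and secondary-only staining and blinding deal with background and scoring bias. Washing before infection makes a direct effect on the bacteria unlikely. LAMP1 helps identify the compartment, but neither it nor any of those controls separates more injury from slower recovery in a single fixed image.

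A lower fraction would be ambiguous too, since it could reflect fewer breaches, faster clearance, or bacteria that have left their labelled membrane behind, although extensive escape is less likely this early. An unchanged fraction would mean no detectable net effect. It would not exclude a role for calcium, because EGTA binds too slowly to suppress signals very close to a leak.

I would run the infection as planned and add uninfected coverslips, loaded with EGTA-AM or DMSO, that receive a short, submaximal LLOMe pulse at a matching time after loading. Fix some immediately and others an hour or two after washout. If EGTA-AM increases or prolongs galectin-8 puncta after this fixed insult, a rise during infection could be explained by how the host handles wounds. If the two arms match, altered bacterial injury becomes more plausible, though unproven. Either way, carry the result into your secretion work as the fraction of bacteria associated with breached membrane at three hours.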